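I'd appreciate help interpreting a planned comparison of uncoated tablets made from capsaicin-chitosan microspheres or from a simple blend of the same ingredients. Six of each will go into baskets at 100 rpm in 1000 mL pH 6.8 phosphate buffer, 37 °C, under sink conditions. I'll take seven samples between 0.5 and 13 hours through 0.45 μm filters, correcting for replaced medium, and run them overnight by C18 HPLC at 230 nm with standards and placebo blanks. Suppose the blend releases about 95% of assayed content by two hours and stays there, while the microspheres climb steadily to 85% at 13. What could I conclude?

Capsaicin spends hours in warm buffer and then in vials, so losses could make release look low. However, the blend holds at 95% through eleven further hours in the vessel and the same filtration and overnight run. Any loss is therefore far too small to explain the gap between the curves. Sink conditions exclude a solubility ceiling, and matching ingredients point to the microsphere structure as the cause.

You could conclude that microencapsulation sustains capsaicin release at pH 6.8 in vitro, delivering 85% gradually over 13 hours, compared with essentially complete release from the blend within two.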